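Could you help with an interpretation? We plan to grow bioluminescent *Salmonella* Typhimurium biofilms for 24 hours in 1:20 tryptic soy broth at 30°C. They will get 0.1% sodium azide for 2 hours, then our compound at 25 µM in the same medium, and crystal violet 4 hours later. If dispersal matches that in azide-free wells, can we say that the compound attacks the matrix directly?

Your inference depends on something being switched off, with no measurement showing that it is. Suppression often leaves enough activity to drive a sensitive response. Neuroscientists meet this when a tracer enters neurons whose receptor gene should be off, apparently through slight leaky expression, and those cells get counted as connected.

Your leak would be metabolism. At 0.1%, a preservative dose, these cells probably remain responsive, so even a compound wholly dependent on them could give your result.

Silencing these biofilms takes about 6% (w/v) azide for 2 hours. That rests on one strain, so titrate over 0.5–10%, following luminescence every 15 minutes until it stays at background. These amounts can kill, so weigh in a hood and wash before acidic staining steps. Run compound and vehicle with and without azide, keeping it at full strength throughout. Azide alone should leave biomass intact. Dispersal that stops and then resumes after washout supports a need for active cells, while dispersal despite confirmed suppression suggests direct action.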